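**Overcorrection by an internal reference**

A doubled ratio of phosphorylated to total AKT on a Western blot is easily misread as twice as much phosphorylated protein. However, long exposure to ATP-competitive inhibitors of this kinase can reduce total AKT, for reasons unknown. Halving the total doubles the ratio unaided.

Chlorine can be measured by mass spectrometry through its reaction with lead-containing ions. Phosphorus depletes those ions more than it reduces the chlorine signal, probably because the resulting ions still react. Dividing by the original ions therefore overstates chlorine.

In each case, the reference has a response of its own, which is mistakenly assigned to the target.

**Worked case**

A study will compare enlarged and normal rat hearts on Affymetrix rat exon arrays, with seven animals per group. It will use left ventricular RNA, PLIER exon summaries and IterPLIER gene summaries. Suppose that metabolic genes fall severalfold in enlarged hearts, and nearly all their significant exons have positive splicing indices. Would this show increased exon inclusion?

The index subtracts log gene change from log exon change, so the gene estimate stands where total AKT and the lead ions stood. If it drops too far, unaffected exons seem preferentially retained. An exon change of −1.5 against a gene change of −2 yields +0.5, and simple repression passes for regulated inclusion.

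In human data, IterPLIER exaggerates gene changes relative to PLIER exon changes in just this way. The same should be suspected in rat, so inclusion remains unproven. Examine the up-regulated genes: about 90% apparent skipping there would point to the artefact. Recompute both exon and gene signals with RMA and plot the index against gene change. The correlation should approach zero, and any remaining candidates should go to RT-PCR.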